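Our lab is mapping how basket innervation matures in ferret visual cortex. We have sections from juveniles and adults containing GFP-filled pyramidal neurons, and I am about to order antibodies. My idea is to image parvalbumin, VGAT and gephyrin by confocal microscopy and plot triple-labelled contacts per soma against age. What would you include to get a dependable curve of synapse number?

Add an antibody to GABA-A receptor α1. In mouse neocortex, up to about a third of somatic inhibitory synapses, especially small ones, can escape gephyrin detection. Your curve could therefore track scaffold accumulation as well as synapse formation.

Hide gephyrin while finding all parvalbumin-positive, VGAT-positive boutons touching each reconstructed soma, and test several size cutoffs. Count a synapse where α1 lies between bouton and cell, since touching alone includes bystanders. Set the allowed distance using shifted-channel controls. Only then score gephyrin, in a fifth channel, through every plane of each contact. Plot appositions, confirmed synapses and the gephyrin-positive fraction separately, keeping values for each cell and ferret. Do not force full overlap or apply one correction across ages.

Published findings are mixed, and parvalbumin and α1 also change during development, so calibrate each age. Check that nearby dendritic gephyrin stains strongly at the same depth, and examine some negative contacts by array tomography or serial electron microscopy before calling the numbers absolute.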